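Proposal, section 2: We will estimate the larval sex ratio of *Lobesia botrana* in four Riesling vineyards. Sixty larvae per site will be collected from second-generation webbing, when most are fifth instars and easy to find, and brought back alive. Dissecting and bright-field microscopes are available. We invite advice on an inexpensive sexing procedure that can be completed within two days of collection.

Review: The obvious inexpensive choice is to stain for sex chromatin, the dark body formed by W chromosome copies in females. However, it gives positive evidence for only one sex, and your collection date fixes the age at which it must work. When a marker becomes inconspicuous during development, such a test errs in one direction, because every missed carrier is added to the other class. Larger samples only make the wrong estimate more precise.

In these vineyards the missed carriers would be females, and you could report a male excess that does not exist. The W body of *L. botrana* is clear in third instars, but tiny or absent in the large, highly polyploid nuclei of fifth instars, and fragmented in adults. Active transcription of parts of the W may disrupt it, though this is unproven. Good staining will not rescue a negative.

I would therefore specify dissection, with each late larva sexed by its testes or ovaries, which fits your equipment and deadline. If you prefer chromatin, bring collection forward to about the third instar. Fix the Malpighian tubules briefly in Carnoy, stain with 1.5% lactic acetic orcein, and inspect many nuclei per animal. Include independently sexed controls of that stage, and state that negatives will count as male only if the control females reliably show a body.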